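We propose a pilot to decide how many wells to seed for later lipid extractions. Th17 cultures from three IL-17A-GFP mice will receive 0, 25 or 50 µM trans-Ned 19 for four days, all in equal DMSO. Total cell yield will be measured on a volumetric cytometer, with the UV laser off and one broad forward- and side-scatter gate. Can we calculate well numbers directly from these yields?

Solvent toxicity is the obvious objection, but DMSO is equal throughout. More interesting is the use of one optical gate for cells holding different amounts of a fluorescent substance. Stray emission passes for target wherever both reach the channel used to classify events. Trans-Ned 19 can brighten the GFP channel even without the UV laser, so a vehicle gate can inflate reporter frequency dose by dose. A study of that frequency would need each gate set on GFP-negative cells given the same concentration.

These cells may well brighten too. However, they are counted by scatter, and a cell counts once however green it looks. The shift cannot change total yield. I recommend proceeding with the single gate: divide the number of cells needed by the mean yield per well at each dose, and round up.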